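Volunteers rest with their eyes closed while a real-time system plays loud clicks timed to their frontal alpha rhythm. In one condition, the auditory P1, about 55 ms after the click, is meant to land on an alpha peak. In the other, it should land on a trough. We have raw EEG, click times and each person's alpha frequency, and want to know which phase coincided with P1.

Estimate phase using only samples up to P1. The reason is that filtered EEG is a vector sum, z = ±A + E, of opposite alpha rhythms and a shared evoked response. Zero-phase filtering spreads later activity backward into E. While A dominates, onset phases look correct. Once E dominates, both angles approach E's, so well-targeted conditions can appear nearly aligned at P1.

Therefore, Fourier transform a raw window ending at P1, zero negative frequencies and double positive ones. Multiply by a causal band-pass's complex response (0.75–1.25 times alpha frequency), invert, and take the last angle. It mostly reflects where prestimulus alpha was heading.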